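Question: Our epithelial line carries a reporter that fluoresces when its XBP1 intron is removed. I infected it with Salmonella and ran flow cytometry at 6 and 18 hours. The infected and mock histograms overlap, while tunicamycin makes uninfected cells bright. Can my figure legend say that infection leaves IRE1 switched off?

Best answer: Not yet. Your reporter lights up only if RTCB rejoins what IRE1 cuts, and infection can deplete that ligase. Meanwhile, phosphorylated IRE1 can still signal to JNK. Uninfected controls reveal neither problem.

Blot phospho-IRE1 (Ser724), total IRE1, RTCB and phospho/total JNK at 1, 4, 8 and 24 hours. Divide the infected phospho/total IRE1 ratio by the time-matched mock ratio. A reproducible rise means activation, even in dark cells. Use IRE1 knockdown to verify the band and JNK's dependence. Labs report mixed results, so check your line, and write "undetermined" until then.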